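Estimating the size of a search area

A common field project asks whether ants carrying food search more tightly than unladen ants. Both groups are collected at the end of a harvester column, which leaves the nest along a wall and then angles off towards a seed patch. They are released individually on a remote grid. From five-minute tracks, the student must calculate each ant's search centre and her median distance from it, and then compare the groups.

Both quantities depend on which points count as search. Taking everything after the first sharp turn is risky with an angled route, since displaced ants can turn onto its next leg even on unmarked, unfamiliar ground. Including that run shifts the centre and can inflate the spread. If one group retraces more, a false difference may result.

Establish the boundary separately for each group. Break tracks at turns greater than 60° lasting at least 20 cm, and take each segment's bearing from where it begins. Assess successive segments with the Rayleigh statistic, Z = nr², where n counts ants and r is mean resultant length. Compare any directed segment's 95% confidence interval with the trail legs and the directions to the fictive bend, fictive nest and release point. A next-leg match supports retracing even when the preceding run covered only half its leg.

Calculate centre and spread from the first scattered segment onwards. Since leg switching has been little studied across species, also show how the comparison changes under the first-turn boundary.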